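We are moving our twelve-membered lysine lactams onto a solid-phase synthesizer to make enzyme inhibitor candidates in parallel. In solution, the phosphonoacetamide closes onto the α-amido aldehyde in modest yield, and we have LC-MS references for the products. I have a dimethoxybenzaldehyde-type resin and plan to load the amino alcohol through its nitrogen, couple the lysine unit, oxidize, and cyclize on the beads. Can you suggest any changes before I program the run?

Anchor through the lysine ε-nitrogen instead. Load carboxyl-protected Nα-Cbz-lysine by reductive amination, phosphonoacetylate that nitrogen, then free the acid, couple the amino alcohol, oxidize and cyclize.

Your linker resembles a bulky 2,4-dimethoxybenzyl group. On the amide beside the aldehyde, that group can prevent closure entirely, probably by blocking attack, whereas on the ε-nitrogen it helps. This warning is extrapolated from limited solution evidence, so check a test cleavage by LC-MS.

Choose a low loading, but still expect roughly one dimer for every two monomers. If that is unacceptable, use ε-dimethoxybenzyl protection in solution.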